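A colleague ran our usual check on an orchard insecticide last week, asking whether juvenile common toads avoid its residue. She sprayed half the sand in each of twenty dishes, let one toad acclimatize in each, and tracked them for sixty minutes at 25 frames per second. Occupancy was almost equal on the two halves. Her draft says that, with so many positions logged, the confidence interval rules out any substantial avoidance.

A toad's first hour often says little about where it will spend the day, because it may not yet have moved or picked a resting spot. Equal occupancy is therefore compatible with strong later avoidance, and her interval constrains only those sixty minutes, however many frames they contain.

The draft should say that no avoidance was detected in a test too short to settle the question. She should rerun it for about 24 hours, with infrared at night, scoring every 15 minutes, and test the toads' individual full-day percentages against 50%.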